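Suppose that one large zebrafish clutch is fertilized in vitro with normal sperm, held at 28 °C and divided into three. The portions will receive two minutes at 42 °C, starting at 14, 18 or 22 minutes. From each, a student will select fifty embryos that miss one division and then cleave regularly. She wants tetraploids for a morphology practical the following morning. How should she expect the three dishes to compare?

Model answer: Differences in egg quality between mothers cannot confound the comparison, because all three portions come from one clutch.

The groups have been matched on their response to a stress, but they meet that stress at different points in a rapid sequence. Matching on the intended effect does not match the side effects. Nor must the middle treatment give a middling result, because susceptibility can fall and rise again as one state gives way to another.

Here, the shared response is a missed division, which indicates doubling, and the side effect is later malformation or death. Anyone who predicts three equally healthy dishes from their equally tidy cleavage will expect too much of the early and late groups. Anyone who interpolates between those two will probably underrate the middle one.

The actual order is an empirical fact whose cause is unknown. Tolerance is poor at 14 minutes, while the pronuclei converge, and at 22, as mitosis starts, so most embryos in those dishes are likely to be abnormal or dead. It peaks near 18 minutes, in a gap of about two minutes between fusion and prophase. That dish should look best, although it too will have losses, and whether an embryo stalled at one cell or two is no guide.

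Because local development can shift by a couple of minutes, she should rehearse with starts every two minutes from 12 to 24 across several clutches, and score morphology at one day. Unless that favours a neighbouring time, she should prepare the practical's embryos at 18 minutes.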